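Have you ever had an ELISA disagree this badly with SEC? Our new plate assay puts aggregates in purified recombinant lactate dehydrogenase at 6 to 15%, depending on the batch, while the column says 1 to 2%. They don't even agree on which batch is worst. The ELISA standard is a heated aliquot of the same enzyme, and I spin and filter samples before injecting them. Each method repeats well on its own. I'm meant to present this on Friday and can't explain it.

A gap this large is quite plausible. My best bet is that spinning, filtering and the column itself remove large aggregates that the ELISA sees, which could also change the batch ranking.

The heated standard probably contributes too. If it is only partly aggregated but counted as 100%, every result is inflated, and heat-induced aggregates may bind antibody differently from those in your batches. A third possibility is signal from native LDH. Suspect this first if you capture and detect with the same antibody, since the normal tetramer repeats the epitope.

Before Friday, take the two most discordant batches and run the ELISA on untreated, spun, and spun and filtered portions at three dilutions, plus the freshly collected SEC tetramer peak. Track protein recovery by A280.

If preparation removes the signal and roughly 5 to 13% of the protein, SEC is undercounting, so report that loss alongside it. If the signal goes but hardly any protein does, the ELISA is overweighting a few large particles and needs a more representative standard. If the tetramer peak reads positive, change antibodies. A detector against an epitope exposed only by unfolding is worth testing, though it may also bind unfolded monomer. Judge it on how well it separates your batches' own aggregates from tetramer, since the heated standard alone can favour the wrong pair. Should that leave it unclear, analytical ultracentrifugation is the best independent check.

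On Friday, present SEC as soluble aggregate after filtration and the ELISA as heated-standard equivalents, and hold off naming a worst batch.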